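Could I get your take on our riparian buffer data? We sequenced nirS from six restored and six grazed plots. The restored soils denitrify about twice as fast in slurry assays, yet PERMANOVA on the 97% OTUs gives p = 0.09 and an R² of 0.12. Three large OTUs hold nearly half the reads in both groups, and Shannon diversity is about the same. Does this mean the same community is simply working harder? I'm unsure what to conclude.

Not necessarily. With six plots per group, p = 0.09 leaves a modest community shift unresolved, and similar Shannon values say nothing about which organisms are present. You can report higher denitrification potential without a clear change in nirS composition.

I would follow up in this order:

1. Measure nirS and nirK by qPCR per gram of dry soil. Twice as many denitrifiers could give identical proportions, and your sequencing misses nirK entirely.
2. Compare rates with soil carbon, moisture, nitrate and pH. Slurries with added carbon and nitrate mainly reflect the enzyme pool.
3. Reanalyse with Hellinger-transformed counts to reduce the dominant OTUs' influence, check dispersion, and report both analyses. Restrict permutations if plots are paired.
4. If you used greedy clustering, those large OTUs may lump variants that respond differently. Check by reclustering with mothur's OptiClust at 97% and testing the full table across about ten rarefactions.

Higher rates per gene copy would support your "working harder" interpretation.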